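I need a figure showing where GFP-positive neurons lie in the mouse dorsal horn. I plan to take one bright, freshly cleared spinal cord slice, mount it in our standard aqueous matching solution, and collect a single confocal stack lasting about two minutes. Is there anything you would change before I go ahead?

A hasty answer would have you reformulate your medium for a problem you don't have. When cleared cord is tiled for days in plain solution, GFP fades and the last regions look falsely dim. That is when 1% EDTP (Quadrol) belongs in the matching solution and mounting gel. Your whole acquisition takes two minutes, so no part of the slice waits days for its turn. Set a modest laser power, avoid saturating the brightest neurons, and collect the stack in your standard solution.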